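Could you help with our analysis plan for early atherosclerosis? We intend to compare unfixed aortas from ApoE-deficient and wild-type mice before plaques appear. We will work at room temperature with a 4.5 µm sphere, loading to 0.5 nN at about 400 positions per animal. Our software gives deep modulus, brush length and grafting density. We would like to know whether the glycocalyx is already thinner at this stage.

Design the analysis to distinguish a thinner coat from less coated area. Mouse aorta can carry depleted patches that return short lengths and roughly five times the deep modulus of covered ones, so an overall mean confuses the two changes. A sparse or collapsed coat may contribute to those short lengths, though the better bet is that the model interprets the cell's rising stiffness under indentation as a brush.

Begin by plotting log deep modulus against log length in both genotypes, since healthy vessels can be patchy too. A lone long, soft cluster can be pooled.

Reserve paired tissue for 2 h in 5 U/ml hyaluronidase. Where there are two clusters, look for curves moving to the short, stiff one with little change in either center. If that fails, stain for glycocalyx before interpreting them.

If it passes, try a two-component Gaussian mixture on the two logged quantities, assigning each curve to its more probable component. Report each mouse's covered fraction, take length and density from covered sites, and claim thinning only if that length falls.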